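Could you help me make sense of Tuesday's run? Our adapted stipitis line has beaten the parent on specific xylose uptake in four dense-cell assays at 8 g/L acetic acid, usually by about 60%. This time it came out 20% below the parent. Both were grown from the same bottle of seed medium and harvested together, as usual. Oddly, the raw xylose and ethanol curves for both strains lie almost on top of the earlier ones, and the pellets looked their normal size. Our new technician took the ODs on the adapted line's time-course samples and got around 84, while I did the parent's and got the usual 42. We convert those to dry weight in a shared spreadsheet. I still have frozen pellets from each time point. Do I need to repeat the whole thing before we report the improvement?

You probably don't need to repeat it, because this looks like a twofold error in the adapted line's ODs. Doubling the biomass halves the specific rate, turning your usual 1.6 times the parent into 0.8, exactly the 20% deficit you saw. The normal curves and pellets also suggest that the cells behaved as usual.

1. Ask the technician to show you the raw absorbances and how the dilutions were made. The likeliest slip is a 1:100 dilution recorded as 1:200, or something equivalent.
2. Compare Tuesday's spreadsheet cells with an earlier run, looking for a changed formula or a factor applied twice.
3. If the records don't explain it, both read one suspension independently, which should expose a pipetting, instrument or path length difference.
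4. Thaw matching pellets from both strains, resuspend them in their original volumes and read them side by side. Freezing can shift OD, so rely on the ratio between strains, or wash, dry and weigh them if there is enough material.

If the biomasses match, recalculate from the documented dilution or the new measurements, keep the original entries with a note, and report all five runs. Don't simply halve the values without that evidence. Only if the adapted pellets really contain twice the biomass would I repeat the assay, reporting Tuesday's result alongside the others.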